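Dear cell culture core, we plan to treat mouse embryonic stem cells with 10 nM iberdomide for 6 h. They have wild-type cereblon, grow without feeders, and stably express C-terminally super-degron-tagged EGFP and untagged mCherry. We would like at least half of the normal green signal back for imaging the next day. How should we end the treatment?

Feeder cells often complicate stem cell imaging, but your cultures have none. Whenever someone wants to reverse a potent treatment, we first check how much they are giving, because an excess can keep acting after the medium is changed. With this reporter in mouse cells, 0.1–1 μM iberdomide allows an apparent recovery at 3 h that fades by 6 h, even if the cells are washed again. Drug held in the cells may be responsible.

Your 10 nM dose, however, is one at which ordinary washout works for this cell type and construct, while depleting almost as rapidly as the higher ones. Simply aspirate, rinse, and add warm drug-free medium, handling your vehicle wells in the same way. Expect roughly 70% of baseline after 3 h and 65–80% at 24 h, which is enough for your imaging.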